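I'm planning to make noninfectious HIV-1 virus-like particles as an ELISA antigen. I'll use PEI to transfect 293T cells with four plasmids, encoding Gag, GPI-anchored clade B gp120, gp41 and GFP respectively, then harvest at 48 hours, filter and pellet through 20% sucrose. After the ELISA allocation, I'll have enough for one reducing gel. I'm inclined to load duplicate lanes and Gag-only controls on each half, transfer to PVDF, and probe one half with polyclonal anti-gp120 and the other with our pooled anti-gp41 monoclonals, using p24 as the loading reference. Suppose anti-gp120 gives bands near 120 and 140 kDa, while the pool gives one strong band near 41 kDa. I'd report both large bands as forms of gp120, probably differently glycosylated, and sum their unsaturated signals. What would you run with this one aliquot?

The usual worry with a 140 kDa band is an uncleaved envelope precursor, which would make summing it with gp120 misleading. Your gp120 and gp41 come from separate plasmids, though, so no polypeptide contains both. Gp41 can also form SDS-resistant oligomers in that size range, but these would have to react with anti-gp120 while escaping a pool of antibodies that readily detects the monomer. That seems unlikely.

Gag drives budding but also brings host proteins into the pellet, and a polyclonal serum could recognize one of them, or a residual serum protein. Your Gag-only lanes test this directly. Gag itself, at about 55 kDa, and GFP, at about 27 kDa, are too small to explain either band. If your construct lacks protease, expect the p24 antibody to detect unprocessed Gag, which serves equally well as a loading reference.

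The GPI anchor adds too little mass to account for a 20 kDa gap. It can also carry gp120 into extracellular vesicles that pellet through sucrose, so the signal describes the whole preparation rather than Gag particles alone. Since that same preparation goes into your ELISA, this is the quantity you want. Meanwhile, roughly half of gp120's mass is carbohydrate, and differences in glycan processing could comfortably produce the two bands. A PNGase F digest would test that explanation, but it would use scarce sample without being likely to change what you add up.

I would run the gel exactly as you propose. If both large bands are absent from the Gag-only lanes and the anti-gp41 half, report them as forms of gp120 and sum their unsaturated signals, keeping your word "probably" for the glycosylation.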